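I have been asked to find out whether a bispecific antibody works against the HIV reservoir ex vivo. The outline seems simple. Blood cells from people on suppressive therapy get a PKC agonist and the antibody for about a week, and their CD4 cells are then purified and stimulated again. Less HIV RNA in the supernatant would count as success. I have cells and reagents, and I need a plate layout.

What would I conclude if the antibody matched its control? It might have failed. But the agonist alone can lower the second response, perhaps by depleting or desensitizing responsive cells, leaving little for the antibody to remove. Two arms that both contain agonist cannot reveal this. It also varies between people, so a pilot in other donors will not tell me who is affected. I must measure it in everyone.

That gives me four arms, each in replicate: vehicle (V), agonist only (A), agonist with an irrelevant-target CD3 bispecific (C), and agonist with the active one (T). I will match total bispecific concentrations and keep antiretrovirals in throughout. After seven days I will purify CD4 cells and re-stimulate equal viable numbers for three days, remembering the vehicle arm.

My first calculation is A/V. I will flag drops larger than replicate variation, with the rule written down before I see T. Next comes C/A, which should sit near one unless CD3 engagement is doing something regardless of target. Only then will I take replicate medians, compute 100 × (1 − T/C), and run a rank test on the wells. C needs enough room above the quantification limit for a further drop to show.

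I will present everyone together and then split by flag, calling a flagged donor's null inconclusive. If half cannot show an effect, my mean log reduction roughly halves, so I should request extra donors. The evidence here is slim and may not carry across agonists, so flags guide interpretation and never exclusion.

If cells run short, I will give up A and keep V. C/V can stand in, provided the control does little, although noise in C then enters both ratios and can exaggerate group differences.

Even a clear reduction will not prove that cells died, and proviruses that first wake during re-stimulation could obscure real killing.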